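Can the way a sample is measured erase the sign used to recognise it? I've been reading that disease-associated prion protein normally leaves a smaller fragment after digestion. On steel it can persist at its original size, possibly shielded by the metal, so demanding the fragment misses it. A rule made under one condition can reject true cases under another.

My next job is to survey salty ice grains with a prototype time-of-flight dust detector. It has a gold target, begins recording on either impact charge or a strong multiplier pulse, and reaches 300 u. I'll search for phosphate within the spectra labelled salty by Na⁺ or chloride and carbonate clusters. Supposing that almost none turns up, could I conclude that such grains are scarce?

I too have one rule spanning two measuring conditions, and one condition may hide what some positives need. Multiplier triggering is my steel, and Na⁺ my missing fragment, since the triggering ion goes unrecorded. On Cassini's Cosmic Dust Analyzer, this apparently excludes phosphate grains while clusters preserve the other salts, probably cutting their share nearly threefold. My scarcity could be equally artificial.

I can't assume that the prototype behaves alike, so I'll remove everything through 23 u from impact-triggered examples of each subtype and rerun the classifier. If only phosphate loses its label, I'll restrict numerator and denominator to impact-triggered spectra. I'd claim scarcity only if the exact binomial upper limit stayed low, noting that this assumes equal impact triggering across subtypes.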